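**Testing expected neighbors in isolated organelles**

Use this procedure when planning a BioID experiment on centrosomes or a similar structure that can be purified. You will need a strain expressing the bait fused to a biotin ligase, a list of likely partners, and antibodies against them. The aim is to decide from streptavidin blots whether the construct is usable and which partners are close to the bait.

Most people first look for a heavy band at the size of the fusion, then treat weaker bands as more distant proteins. The fusion often is strongest, but relying on that order can cost you a good construct or a real partner. In isolated Dictyostelium centrosomes, γ-tubulin gives little signal whether BirA* is attached to it or to CDK5RAP2, yet the γ-tubulin fusion labels CDK5RAP2 intensely. Poor biotin acceptance, low abundance and departure of labeled molecules into the discarded soluble fraction are all possible explanations. For other proteins and preparations, use these steps to find out whether a neighbor is being missed. They will not tell you why.

1. **Check localization and run a ligase-only control.** Labeling is informative only if it comes from the right place and exceeds background.
2. **Keep a correctly localized fusion that labels neighbors, even if it is faint.** Those neighbors show that it works. If it labels nothing else, check expression, ligase activity and biotin supply.
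3. **Accept partners that are clearly above background.** One direction is sufficient, so they need no further strain.
4. **Make any faint or absent partner the bait.** This step matters most, because a protein that shows little label can still label its neighbors well. Use the same ligase to simplify comparison, and apply steps 1 and 2 to the new fusion.
5. **Blot both strains alongside the control.** Streptavidin shows the labeling, while antibodies to both proteins keep you from mistaking the new fusion for the original bait.
6. **Decide from the new strain's lane.** If nothing exceeds background, troubleshoot the construct. If only other proteins are labeled, record the pair as unconfirmed and use another method, since a neighbor can escape both tests. If the original bait is labeled above background in a band distinct from the fusion, record the two as neighbors.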